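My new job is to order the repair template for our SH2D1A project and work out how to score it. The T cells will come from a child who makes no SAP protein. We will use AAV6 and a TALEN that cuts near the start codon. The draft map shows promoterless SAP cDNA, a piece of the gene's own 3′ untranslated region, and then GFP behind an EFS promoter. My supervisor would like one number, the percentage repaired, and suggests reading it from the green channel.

I need to ask what a green cell would prove. EFS makes GFP independently of the native promoter that has to drive SAP. In patient T cells, this very layout at SH2D1A gives roughly half green cells with no restoration of SAP. Swapping the untranslated region for a standard polyadenylation signal gives the same failure, so that would waste an order. Perhaps EFS shuts down the native promoter, but I can choose a working template without settling why.

I want both proteins made from a single transcript, which the P2A peptide allows. The order should read: 850 bp homology arm, codon-optimised SAP cDNA with no stop codon, P2A, GFP, WPRE expression element, SV40 polyadenylation signal, 850 bp homology arm. There must be no promoter inside it. With our delivery method, that brings SAP back to normal in nearly half of patient T cells, and the green and SAP-positive percentages agree.

If we ever drop P2A-GFP for clinical use, I will need to stain for SAP again. Today I will redraw the map and order the P2A version.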